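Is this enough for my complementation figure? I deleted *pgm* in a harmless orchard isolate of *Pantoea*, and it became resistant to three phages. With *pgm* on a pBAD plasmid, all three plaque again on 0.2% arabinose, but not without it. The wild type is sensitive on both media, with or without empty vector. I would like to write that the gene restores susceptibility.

**Best answer:** You still need the mutant carrying empty vector on arabinose. Induction changed both gene expression and the sugar supply, and a sugar alone can make a *pgm* mutant susceptible again. Your wild type cannot reveal this because it has no defect to reverse.

Spot dilutions of each phage on the wild type, empty-vector mutant and complemented mutant, all with and without arabinose. Divide each titer by the wild-type titer on the same medium, then read the induced empty-vector plate first.

If that strain stays resistant while the complemented one is sensitive, credit *pgm*. If it recovers partly, credit only the extra gain. If the two are equally sensitive, repeat with the native promoter or a non-sugar inducer. Decide separately for each phage.

Neither a pathway map showing no bypass nor a negative exopolysaccharide assay replaces this plate. Arabinose can rescue without a known route, and a little receptor may suffice for plaques. The evidence for this is narrow, so your isolate may be unaffected. Meanwhile, write that an inducer effect has not been excluded.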